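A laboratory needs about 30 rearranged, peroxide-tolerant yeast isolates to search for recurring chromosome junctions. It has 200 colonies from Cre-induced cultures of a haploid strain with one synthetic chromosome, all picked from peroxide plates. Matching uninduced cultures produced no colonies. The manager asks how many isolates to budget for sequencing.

1. Will 30 suffice?

Probably not. Empty controls miss induced cells that escaped recombination. Scant evidence suggests roughly a third may be rearranged, so provisionally allow 90.

2. How should the budget be settled?

Run PCR across loxPsym sites in random isolates to obtain the positive fraction p. Sequence some negatives to obtain their rearranged fraction q. Divide 30 by p + (1 − p)q, allowing extra for uncertainty.

3. What would reduce future costs?

Select simultaneously for peroxide tolerance and an inherited marker activated by Cre, then confirm the enrichment by genotyping.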